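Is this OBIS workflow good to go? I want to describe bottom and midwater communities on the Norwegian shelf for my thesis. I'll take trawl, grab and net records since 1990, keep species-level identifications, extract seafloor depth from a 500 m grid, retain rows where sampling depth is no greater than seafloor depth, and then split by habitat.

Best answer: Not yet. Your inequality treats an estimate as an exact wall, and some of your data belong right against it. In that arrangement, the smallest measurement error can turn a good row into a reject. Grabs and bottom trawls are probably the casualties here, so your bottom communities could look misleadingly sparse.

That line of code can drop about half of the shelf records that have depths, and leave a set that is only about 5% benthic. People's results differ, so try it on a random sample.

Replace it with two checks. Exclude rows listed deeper than 500 m but positioned on the shallow side of that contour, typically under 1%. Then compare with pixels, allowing a tolerance based on depth accuracy. Flag the deeper rows and keep them out of the habitat split without deleting them. Give each check's count separately in your thesis.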